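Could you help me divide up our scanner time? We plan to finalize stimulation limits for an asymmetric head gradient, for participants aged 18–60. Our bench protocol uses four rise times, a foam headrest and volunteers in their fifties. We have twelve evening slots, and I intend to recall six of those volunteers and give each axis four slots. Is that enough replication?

Before counting repeats, look at what they would repeat. You are carrying a calibration over to new conditions while keeping the original subjects. That can check the apparatus, but any bias belonging to the subjects comes along unchanged. Dividing effort equally also assumes that everything carries over equally well.

Your recalled volunteers would keep their age bias, since thresholds rise with age. Their bench positions are also unverified, and probably err footward because the shoulders stop errors the other way. Both could leave your limits too high for a fully inserted eighteen-year-old.

Give the left-right axis, which stimulates the face, first claim on the slots. Its scanner threshold can fall far below bench and simulated values even when the other two roughly agree. It is the most age-dependent, and gains about 20 mT/m per centimeter footward, though that figure rests on one coil. Individuals differ more than twofold, so recruit 20–30 across your range, including young adults. Test at deepest insertion in the real RF coil, record glabella offset on localizers, and include age and offset in your logistic fit.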